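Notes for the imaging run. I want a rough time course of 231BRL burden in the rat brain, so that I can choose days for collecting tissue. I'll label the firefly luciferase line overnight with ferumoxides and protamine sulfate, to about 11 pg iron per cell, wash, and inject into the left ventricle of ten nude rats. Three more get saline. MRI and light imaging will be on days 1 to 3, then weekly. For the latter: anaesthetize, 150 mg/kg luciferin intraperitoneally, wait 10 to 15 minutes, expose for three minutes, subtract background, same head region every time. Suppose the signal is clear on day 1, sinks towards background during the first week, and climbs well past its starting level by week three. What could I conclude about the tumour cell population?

Iron could absorb some light, so consider which way that would bend your curve. The load per cell is highest on day 1 and falls with division, so it would dim the first reading most and could not create the dip. To explain the rebound, it would have to hide most of the early light, which is implausible at 11 pg per cell, especially for the red wavelengths that escape the head.

Luciferin access may also change as cells leave the vessels and lesions later become leaky. That could alter the depth of the dip and the size of the rise, but is unlikely to produce the whole pattern, given that luciferin does reach the brain and most arrested tumour cells normally fail to establish.

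You could conclude that many cells reach the brain, most die or are cleared during the first week, and a surviving minority grows to exceed the initial viable burden by week three. Near-background signal means that few cells remain, possibly including dormant ones. For tissue, take days 1 to 2 for arrest, about day 7 for the survivors, day 14 for early outgrowth and day 21 onwards for established metastases, using MRI to confirm that the late signal comes from brain rather than skull.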